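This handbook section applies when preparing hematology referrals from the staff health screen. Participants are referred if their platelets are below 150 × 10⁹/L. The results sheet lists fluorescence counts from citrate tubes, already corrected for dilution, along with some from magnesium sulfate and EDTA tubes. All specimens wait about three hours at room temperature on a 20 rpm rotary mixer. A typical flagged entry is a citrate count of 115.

1. Divide these citrate counts by 0.70. Rotation promotes clumping and roughly doubles the three-hour loss to 30%, so the customary 10–20% allowance causes needless referrals. A reading of 115 suggests about 165, which is probably normal.
2. Allow a similar loss for magnesium sulfate, because its stability depends on standing still.
3. Leave EDTA counts alone, because mixing barely alters them.
4. Keep the measured values, mark estimates as approximate, and promptly count fresh blood before deciding on referral. These allowances are thinly tested, and individuals differ considerably.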